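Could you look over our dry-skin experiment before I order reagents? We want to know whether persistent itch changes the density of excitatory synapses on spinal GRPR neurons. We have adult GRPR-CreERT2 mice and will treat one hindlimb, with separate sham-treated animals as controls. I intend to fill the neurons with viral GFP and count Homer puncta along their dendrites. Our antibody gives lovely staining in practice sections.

Add AAV9-hSyn-flex-PSD95-tagRFP to your order, and make it your counting marker. GRPR neurons have many synapses where Homer is scarcely visible, despite normal Homer1 mRNA and lovely staining all around them. With Homer alone, a change in detectability could pass for a change in synapse number.

Mix about 5 × 10⁹ genome copies of that vector with 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl, and inject the lumbar dorsal horn on the treated side. Give tamoxifen four to five days later, and time the skin treatment for perfusion around day 18.

Immunostain for GFP, leave the red channel for the tag, and collect stacks with a 63×/1.4 objective. Working blind to treatment, count tagRFP puncta in spines and shafts per unit length, using only dendrites that express both constructs. Compare the groups mouse by mouse.

Overexpressed PSD95 can itself change synapse size and number, so check spine density against fill-only animals in both groups. Verify that the puncta face glutamatergic boutons, and remember that the tag is not proven to reveal every synapse.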